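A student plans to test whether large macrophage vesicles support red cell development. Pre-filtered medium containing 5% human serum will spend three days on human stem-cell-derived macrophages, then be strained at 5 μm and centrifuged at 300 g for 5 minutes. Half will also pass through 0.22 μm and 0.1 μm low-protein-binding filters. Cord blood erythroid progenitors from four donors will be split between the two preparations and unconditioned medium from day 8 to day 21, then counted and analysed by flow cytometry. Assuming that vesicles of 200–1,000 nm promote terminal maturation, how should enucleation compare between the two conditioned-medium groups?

If I imagine this ending with a false finding of no difference, my first suspect is vesicles passing through the filters, which the unconditioned control would not reveal. Vesicles can deform or fragment, but those of 200–1,000 nm are two to ten times the final pore rating. Much of their activity would have to survive two filters to erase the contrast, which seems unlikely with gentle filtration. Small vesicles will pass, but they aren't the proposed agent.

Could I get a difference for the wrong reason? The filters might remove a soluble factor, but low-binding membranes and 5% serum should keep such losses small. Pre-filtering limits large serum particles, and both halves share the same three days of nutrient consumption. I also wonder about macrophage fragments being scored as enucleated cells, since they can lack DNA. Most are much smaller than reticulocytes, however, and ordinary scatter and CD235a gating should exclude them.

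On the stated assumption, I expect higher enucleation at day 21 in the conditioned medium that was only strained and centrifuged, because 5 μm straining and 300 g leave these vesicles in suspension. The finely filtered half should give a lower enucleated fraction within each donor, although soluble factors and small vesicles may keep it above unconditioned medium.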